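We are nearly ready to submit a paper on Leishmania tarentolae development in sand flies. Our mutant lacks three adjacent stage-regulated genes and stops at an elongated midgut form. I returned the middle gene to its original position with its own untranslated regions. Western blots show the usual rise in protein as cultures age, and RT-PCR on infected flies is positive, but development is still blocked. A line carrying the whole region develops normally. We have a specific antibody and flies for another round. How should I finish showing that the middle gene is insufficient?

Use those flies to find out whether your add-back makes the protein in the gut. Your blots describe culture, and your RT-PCR describes RNA. Because Leishmania regulates genes largely after transcription, both can look right while protein is undetectable in the fly, even with native integration and untranslated regions.

1. Feed parallel groups on wild type, the deletion, the middle-gene add-back and the whole-region line. Confirm that the last retains its original gene order and spacing, since a region pieced together from separate constructs may not rescue.
2. Dissect the relevant gut region when wild type normally has the protein. If expression begins before the lines diverge, sample then too.
3. Perform immunofluorescence, which copes with few cells of mixed stages. Include cultured add-back cells and keep all settings identical. Sugar medium or gut homogenate cannot replace flies, because expression can persist in both.
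4. Define background using deletion cells from guts. Assign stages by morphology without consulting the antibody signal. Compare brightness and the fraction of positive cells within each stage.
5. Accept the construct only if fly-derived cells show protein at the proper stage and location, at levels comparable to the whole-region line. Ideally, match their copy numbers.

If it passes and the whole region again rescues, you can call the gene insufficient in this background. If it lacks protein at a stage where controls have it, suspect the construct. If it never reaches the expressing stage, missing protein might either cause the block or follow from it. In those last two cases, write that the construct did not rescue and sufficiency is unresolved. A different construct could help, although unregulated episomal expression can create misleading phenotypes.

The evidence for this kind of failure is narrow and qualitative, so its frequency is unknown. Your slides will show whether it is a concern for your line.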